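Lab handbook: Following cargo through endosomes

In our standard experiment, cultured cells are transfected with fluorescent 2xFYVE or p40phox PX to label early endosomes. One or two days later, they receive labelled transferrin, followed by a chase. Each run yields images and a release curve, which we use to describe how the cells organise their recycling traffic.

Both markers bind PI3P inside living cells, where that lipid is needed to supply the pericentriolar Rab11a compartment. By occupying it, they can abolish the compartment while barely labelling it. Release continues normally, apparently directly from early endosomes, so every run needs these spatial checks.

1. **Include three controls.** Use untransfected neighbours, the tag alone, and a non-binding mutant (double C215S for 2xFYVE, R57Q for PX). These separate lipid binding from transfection effects, and all should retain the cluster.
2. **Image transferrin after a 45-minute load.** Stain Rab11a, Rab5 and, for centrosomes, γ-tubulin. This step matters most, because scattered Rab11a and transferrin in swollen early endosomes reveal what release conceals.
3. **Acquire confocal stacks.** Roughly one normal cell in five has its cluster beneath the nucleus.
4. **Measure three zones.** Define a juxtanuclear sector (90 degrees, facing the centrosome, half a nuclear diameter deep), a subnuclear zone and the remaining periphery. Express background-corrected Rab11a in each as a fraction of the total, so that cells are comparable.
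5. **Compute three-dimensional Manders overlap of transferrin with each Rab.** Plot overlaps and zone fractions against probe brightness. Faint cells can also be affected, so accept an expression range only if it matches the controls.
6. **Treat untransfected cells with 3 µM VPS34-IN1 for one hour.** This tests PI3P dependence. Look for EEA1 loss from endosomes, cluster dispersal, and recovery within about 30 minutes of washout. SAR405 is an alternative, whereas wortmannin and LY294002 may fail.
7. **Illustrate normal organisation with probe-free cells.** Staining endogenous EEA1 after fixation cannot disturb traffic.

The probe evidence is largely qualitative and comes from Balb 3T3 fibroblasts after about two days of expression. Use these checks to test other lines, other cargoes, and brief or very weak expression.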